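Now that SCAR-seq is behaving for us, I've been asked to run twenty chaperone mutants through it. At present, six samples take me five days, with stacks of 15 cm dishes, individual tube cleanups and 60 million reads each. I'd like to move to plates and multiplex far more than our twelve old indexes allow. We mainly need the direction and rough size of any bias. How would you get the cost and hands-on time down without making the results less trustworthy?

I'd screen shallowly in plates with one old histone mark, such as H4K20me2, in two independent replicates, then confirm hits with a new histone mark and a second clone.

- Downsample existing data to 2, 5, 10 and 20 million reads to find where your weakest interesting bias disappears. I'd expect 10 million to suffice for origin averages.
- Try half and a quarter of your usual cell number, judging by unique fragments, since nascent DNA is limiting. Keep the pulse unchanged.
- Freeze labelled cells as they're ready, then process batches of 24 with a multichannel and plate magnet, spreading replicates across batches.
- Buy 96 unique dual-indexed Y adapters, ideally with UMIs. Full-length indexed adapters let you pool after ligation for capture and strand separation, though separate samples are easier to rebalance.
- Include WT and a known asymmetric mutant, such as MCM2-2A, in every batch, plus a no-EdU control. Keep stranded inputs to catch bias unrelated to histones.

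Before committing, run the same WT and asymmetric mutant material through both workflows. Changing adapters, read layout or the strand fraction you keep can reverse the apparent bias, and a flat WT won't reveal that. If you choose IDT xGen UDI-UMI adapters, expect read 1 to be the complement of the nascent strand, so multiply partition by −1, giving (R − F)/(R + F), unless your pipeline already swaps strands. Not all UMI adapters do this, so let the control settle the sign. Old histones should favour the leading strand in MCM2-2A.

Keep the full-scale protocol for slow-growing mutants and borderline results, where low complexity could hide a real effect.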